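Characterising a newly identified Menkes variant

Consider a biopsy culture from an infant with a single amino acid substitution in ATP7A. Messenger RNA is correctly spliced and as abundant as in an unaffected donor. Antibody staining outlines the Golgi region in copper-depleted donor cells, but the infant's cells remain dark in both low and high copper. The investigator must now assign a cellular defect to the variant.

Darkness alone does not demonstrate degradation. Native ATP7A stands out because it is packed into the trans-Golgi network, and the same quantity scattered through the cell may be indistinguishable from background. When a missense allele yields normal RNA, the working hypothesis should therefore be failed Golgi localisation. Test it by Western blotting, which detects protein regardless of where it resided. Load patient lysate alongside equal amounts from healthy and ATP7A-deleted cells. A band of normal strength indicates mislocalisation, whereas a diminished band gives grounds to investigate instability.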